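Dear student,

A biochemist would naturally assume that RNase H removes every R-loop, a structure in which RNA invades double-stranded DNA. Yet some resist when the displaced strand folds into a quadruplex, probably because that fold is so stable. Counting only what the enzyme removes then gives too few.

Likewise, a PCR test infers papillomavirus integration into human DNA from the loss of a short viral target. Breaks elsewhere leave that target intact, so those integrations go uncounted. Both tests respond to only some versions of their quarry. Now consider your plan.

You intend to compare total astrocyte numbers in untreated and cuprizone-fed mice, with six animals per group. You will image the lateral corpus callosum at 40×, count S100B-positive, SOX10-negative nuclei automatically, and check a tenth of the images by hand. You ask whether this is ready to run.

Not yet, because you too are totalling a varied population through one feature, and whatever lacks it drops out. S100B is your enzyme or PCR target, and astrocytes without it are the uncounted versions. Laterally they can exceed a third of GFAP-positive cells in either group, although evidence is limited. Both totals would read low, and a shift between subtypes could mimic changed numbers. Hand counting misses the same cells.

Let local coverage choose your marker. Co-stain spare sections from both groups for GFAP, S100B, SOX10 and DAPI. Among labelled, SOX10-negative cells, see which marker catches a high and similar share. Expect to prefer GFAP in the demyelinated tissue, but since it rises with reactivity, confirm any difference with locally validated ALDH1L1.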